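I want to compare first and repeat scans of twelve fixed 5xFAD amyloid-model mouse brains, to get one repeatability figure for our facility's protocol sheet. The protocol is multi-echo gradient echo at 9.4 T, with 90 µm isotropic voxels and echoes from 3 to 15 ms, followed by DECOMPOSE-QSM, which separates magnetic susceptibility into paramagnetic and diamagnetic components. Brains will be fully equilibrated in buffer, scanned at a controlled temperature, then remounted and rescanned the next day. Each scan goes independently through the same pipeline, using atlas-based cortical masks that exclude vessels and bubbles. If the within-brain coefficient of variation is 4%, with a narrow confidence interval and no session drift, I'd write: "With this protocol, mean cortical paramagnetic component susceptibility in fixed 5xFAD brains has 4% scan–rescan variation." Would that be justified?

My first hesitation is that 15 ms sounds short. DECOMPOSE separates the two components from how magnitude and phase evolve across echoes, and at clinical field strengths you'd let that run for several tens of milliseconds. But susceptibility-driven phase and static dephasing scale with field times echo time, so your 3 to 15 ms at 9.4 T corresponds to roughly 9 to 47 ms at 3 T. That's a reasonable window, and stopping early suits the faster decay of fixed tissue.

Then there's the model's assumption that water barely diffuses through the field around each source. That may hold imperfectly for small iron deposits, and fixation changes both diffusion and relaxation. Plaques also put iron and diamagnetic protein close together, so the split could be biased. Would that hurt your sentence? It would if you were claiming iron content, but you're reporting how well the output repeats, and any instability in the fit gets counted in your 4%.

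Could the figure be flattering, though? You remount, wait a day and process each scan independently, so positioning, shimming, registration and referencing all get a chance to vary. Averaging over the cortex suppresses a lot of voxel noise, but you explicitly say mean cortical, so you aren't promising precision for single voxels or plaques. And the masks exclude vessels and bubbles, which might otherwise dominate that mean.

What about the specimens changing overnight? Fixative washout would shift relaxation, but they're fully equilibrated. Paramagnetic susceptibility depends on temperature, but that's controlled, and the absence of session drift would back up both points. Twelve pairs isn't a huge sample, though you've made the statement conditional on a narrow interval, which is what tells you whether it was enough.

So the sentence stays within what you'd have measured, for this protocol, this tissue and this regional average. Yes, run it as planned, and if the numbers come out that way, put it on the sheet as written.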